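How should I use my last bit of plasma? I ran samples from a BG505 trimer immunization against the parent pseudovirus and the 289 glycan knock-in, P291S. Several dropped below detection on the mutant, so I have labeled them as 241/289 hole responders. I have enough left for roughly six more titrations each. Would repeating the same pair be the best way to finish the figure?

Repeats would confirm the drop without locating the epitope. P291S can also abolish neutralization by C3/V4 antibodies, so even total escape doesn't justify your label. The evidence for this is narrow and its frequency is unknown, but you can check your own samples.

Spend the six titrations on the parent, S241N, P291S, T465N, a glycan 339 deletion and a 357–360 mutant. Run known hole antibodies and a broadly neutralizing antibody alongside. Express each ID50 as a percentage of the parent's and flag anything under 50%, or use a lower cutoff if replicates differ nearly twofold.

- S241N loss with both C3/V4 mutants tolerated suggests the hole. Confirm the footprint, since fusion-peptide antibodies can also be blocked.
- Loss at 357–360 by itself earns only "C3-region."
- Losses at 357–360 and 339, with S241N tolerated, suggest guinea pig-type C3/V4.
- Losses at 357–360 and T465N, with both hole knock-ins largely tolerated, suggest C3/465, but T465N remains untested on guinea pig C3/V4 antibodies.

Score mixed responses separately. If only P291S matters, write "P291S-sensitive, epitope unresolved."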